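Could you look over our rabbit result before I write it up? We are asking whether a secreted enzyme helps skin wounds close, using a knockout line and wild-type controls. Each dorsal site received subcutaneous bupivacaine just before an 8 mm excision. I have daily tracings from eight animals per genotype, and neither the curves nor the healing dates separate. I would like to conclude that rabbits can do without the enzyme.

That conclusion needs a comparison without bupivacaine. The injection can hold back healing well beyond the nerve block, affecting wild types enough to erase their lead while leaving healing dates intact. Support for this is limited to particular conditions in mice, and other findings are mixed, so test it in your rabbits.

1. Allocate both genotypes randomly to bupivacaine or saline in the same sessions. Arrange other analgesia for everyone with veterinary staff, bearing in mind that it too may influence repair.
2. Calculate f(t) as current area over starting area, then sum [f(t) + f(t+1)]/2 across days 0–5 for each rabbit.
3. Estimate (knockout − wild type) with saline minus (knockout − wild type) with drug, including its confidence interval. Use your existing variance to size groups for this contrast.
4. Look for slower wild types and a smaller genotype gap under the drug, which together point to masking.
5. If a deficit emerges, attempt rescue with enzyme versus vehicle on paired wounds.

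For now, name bupivacaine beside the null result, explain that it may hide a difference, and call the enzyme's role unresolved.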